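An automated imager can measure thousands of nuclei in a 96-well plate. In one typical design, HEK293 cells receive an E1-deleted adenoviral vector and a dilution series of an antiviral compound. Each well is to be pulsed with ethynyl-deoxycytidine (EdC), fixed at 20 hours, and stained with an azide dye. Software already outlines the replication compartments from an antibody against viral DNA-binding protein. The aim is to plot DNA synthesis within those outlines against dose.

The host line is what matters here. In HEK293, as in HER911, adenoviral DNA replicates without useful EdC labeling, so even untreated wells would look inhibited.

Pulse instead with 50 µM 5-vinyl-2′-deoxyuridine (VdU) during hours 16 to 20. After fixation, permeabilization, and far-red immunostaining, give each well fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Intercalation lets this reagent detect VdU where conventional tetrazines fail. Before fitting any curve, verify that compartments in drug-free wells outshine those in infected, identically stained wells lacking VdU.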